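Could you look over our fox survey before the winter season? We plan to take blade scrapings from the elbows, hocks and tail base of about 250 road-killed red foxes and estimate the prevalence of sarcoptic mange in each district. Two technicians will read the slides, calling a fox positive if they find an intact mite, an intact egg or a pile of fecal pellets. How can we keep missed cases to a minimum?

Most people would scan longer, but your rule rejects slides holding only pieces of mite or eggshell, however carefully they are searched. In human scrapings that costs up to a third of positives. If blades and hatching produce the pieces, foxes may well be affected too. Define both kinds of fragment beforehand and record them separately as positive. Have consecutive slides, including every negative, reread blind until you have covered 30 to 50 routine positives. If two readers agree on fragments in routine negatives, keep the categories and report prevalence both ways. Otherwise, keep your present rule.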